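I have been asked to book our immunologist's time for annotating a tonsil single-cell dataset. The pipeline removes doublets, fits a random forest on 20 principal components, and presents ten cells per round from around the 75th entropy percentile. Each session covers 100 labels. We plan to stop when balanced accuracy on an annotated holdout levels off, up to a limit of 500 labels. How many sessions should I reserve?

Before counting sessions, I need to know what a plateau would mean when examples always come from the same moderate level of difficulty. A learner fed that way may stall with plenty left to learn. The likely reason, though it is untested, is that its worst confusions never come up for correction, while much of the ordinary population goes unsampled too.

Our queue would continually leave out the cells that the forest understands least, possibly rare dendritic cells or those on the borders between B-cell types. I could mistake a low plateau for the limit of the data, or book extra sessions to compensate for a poor queue.

So the selection rule changes before the calendar does. After doublet removal, labeling near the 75th percentile buys less accuracy than the same number of random labels. I will retain the filter, begin with about 20 marker-chosen cells, and present the ten highest-entropy cells each round, with an option to reject suspicious ones. I cannot predict the size of the gain, so I will reserve five sessions provisionally, check holdout accuracy after each, and release the remainder once the curve from the corrected queue flattens.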